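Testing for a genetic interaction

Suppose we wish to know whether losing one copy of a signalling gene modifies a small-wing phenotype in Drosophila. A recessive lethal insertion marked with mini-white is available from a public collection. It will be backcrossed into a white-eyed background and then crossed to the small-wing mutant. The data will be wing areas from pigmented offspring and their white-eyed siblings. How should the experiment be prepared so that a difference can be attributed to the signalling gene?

The comparison assumes that pigment identifies the mutant allele, yet mini-white reports a transgene at any location. In one copy of a stock carrying a jeb allele, a second insertion separates during backcrossing and gives red eyes, whereas the intended insertion gives orange. How often other stocks carry such passengers is not established. Where one is present, selecting the reddest flies can produce an interaction test of the wrong locus, and pooling produces a mixture. Lethality offers no protection, since both lines can be homozygous lethal.

Begin by backcrossing carrier females to white-eyed males for at least six generations. Inspect flies of equal age and sex, and propagate each shade separately. No shade should be presumed correct, because pigment depends on insertion site.

Next, genotype single flies from every finished line. The deciding reaction pairs a transposon primer with a primer in the flanking gene, and so amplifies only the intended junction. A transposon-internal reaction shows whether an element is present, and a genomic reaction checks the DNA. The original stock and recipient strain serve as controls.

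When a line contains both positive and negative pigmented flies, the first remedy to try is rebuilding from single positive founders until the shade is uniform. When only the original is positive, restart from it. When even the original is negative, check the primers and stock identity.

A positive line may still hold a tightly linked or similarly pigmented insertion. Since the aim is to credit one gene with the interaction, try copy-number measurement or insertion mapping as well.

Finally, measure target mRNA. The reduction in true heterozygotes can be as modest as a quarter, which is no ground for rejection. A second-insertion line can show an unexplained increase and is not a neutral control. Cross only the junction-positive line to the wing mutant, and compare carriers with their non-carrier siblings.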